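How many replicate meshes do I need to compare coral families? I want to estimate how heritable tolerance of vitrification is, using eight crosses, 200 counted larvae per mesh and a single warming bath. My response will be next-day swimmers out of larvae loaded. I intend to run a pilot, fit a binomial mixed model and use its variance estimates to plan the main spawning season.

Best answer: Look first at what that model assumes, which is that each starting individual contributes either one success or none. When a procedure can turn one individual into several countable ones, the response mixes survival with breakage, and replication only makes the mixture more precise. A family that breaks readily could rank as your most tolerant, and you might be estimating the heritability of fragility.

This is a real risk, because vitrified coral larvae can apparently split into pieces that swim and look like small, ordinary larvae. Totals below 200 won't reassure you, since deaths can conceal the extra bodies.

Build a size check into the pilot before choosing a replicate number. Keep untreated larvae from every cross. At 24 hours, score only forward swimmers of normal shape, then estimate volumes from scaled photographs of about 100 swimmers and 100 controls per cross. Where the distributions agree, plan with your binomial model. If the thawed ones are markedly smaller, don't treat the counts as binomial survival. Base the replication on between-mesh variation in swimmer yield and median volume ratio, and report both.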